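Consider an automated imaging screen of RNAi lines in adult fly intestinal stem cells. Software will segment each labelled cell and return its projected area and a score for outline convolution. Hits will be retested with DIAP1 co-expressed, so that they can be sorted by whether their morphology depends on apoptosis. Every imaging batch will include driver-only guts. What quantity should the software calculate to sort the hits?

Start from what contributes to a measured area. Let C be the mean area with driver alone, K with knockdown, D with DIAP1 alone, and B with both. The obvious retest score is B − C, but

B − C = (B − D) + (D − C).

The last term contains no knockdown. It cannot be assumed to be zero, because DIAP1 alone enlarges these stem cells, as known for one line driven by esgSu(H) in the posterior midgut of mated females at 29°C. Such a shift would inflate every hit's score. The procedure follows from this.

First, measure D in every batch, using the retest's DIAP1 line and driver in age-matched flies induced alongside the rest. A higher fraction of large cells than in driver-only guts reveals a shifted baseline.

Second, use K − C for the original phenotype and B − D for persistence. A clearly positive B − D supports persistence. If B and D are similarly raised, mark the hit unresolved. Effects need not add, so DIAP1 could have preserved the enlargement or exchanged it for its own.

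Third, consider shape. Convolution rises with area with or without DIAP1, so a group's average score reflects its mix of sizes. Compare genotypes among cells of similar area, for example those above 50 µm². Calculate the all-cell difference too, since filtering can remove part of a true phenotype.

Is this sure to sort the hits correctly? You can rely on D as the proper reference, whether the shift comes from DIAP1 or from its stock. The area filter is a workable option with no guarantee of equal sizes, so inspect the areas of the cells it retains. Program the screen to score persistence against D and to print both shape comparisons beside each hit.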